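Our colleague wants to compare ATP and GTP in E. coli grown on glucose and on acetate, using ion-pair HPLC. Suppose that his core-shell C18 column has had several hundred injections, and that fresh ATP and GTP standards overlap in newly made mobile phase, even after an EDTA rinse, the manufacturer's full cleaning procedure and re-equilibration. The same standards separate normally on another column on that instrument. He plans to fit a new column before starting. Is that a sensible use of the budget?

Yes, it is. Replacement can be premature when the only complaint is a split ppGpp peak. In ion-pair runs of E. coli extracts, that appears after 30–50 injections on at least one core-shell C18 product, whose reported lifetime is nearer 250. Washing with 50 mM EDTA at pH 8.0 restores the peak, and the column stays in use.

Here, that wash and general cleaning have both failed, and the affected peaks are the very ones he must quantify. Fresh standards and mobile phase exclude degraded reagents, while the good separation on another column clears the instrument. Further washing would only delay the work. He should proceed as follows.

1. Save the final chromatogram and cleaning record, and label the old column as retired so that nobody reuses it.
2. Fit a new column of the same packing and dimensions, so that the existing gradient should still apply. Renew the guard cartridge if there is one, since a dirty guard could spoil the new separation.
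3. Flush out the shipping solvent as the manufacturer directs, passing through a mostly aqueous mixture before introducing phosphate. This prevents salt from precipitating.
4. Equilibrate with the ion-pair mobile phase until repeated standards give steady retention times. The reagent takes time to coat a new packing.
5. Run a blank gradient, then ATP and GTP individually and together. Confirm their identities and baseline separation, and save the traces and back pressure for later comparison.
6. Prepare new calibration curves, and spike one extract to verify the assignments in real samples.
7. Interleave the glucose and acetate samples, with regular standards, so that any drift affects both groups alike.
8. Log the injections and continue the lab's normal column care.

The purchase is justified. He should replace the column and begin the comparison once the standards separate cleanly.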